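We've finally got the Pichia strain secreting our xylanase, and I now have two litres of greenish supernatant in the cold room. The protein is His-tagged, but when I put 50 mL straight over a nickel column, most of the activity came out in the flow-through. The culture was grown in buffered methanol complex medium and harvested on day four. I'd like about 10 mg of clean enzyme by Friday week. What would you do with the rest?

I'd exchange the buffer first, because spent medium is usually too acidic for good binding and contains components that compete for or strip nickel.

Filter it, concentrate tenfold on a 10 kDa membrane (5 kDa for a small xylanase), and diafilter or dialyse into 50 mM sodium phosphate, 300 mM NaCl, pH 8. Choose polyethersulfone where possible, since some xylanases bind cellulose. Refilter, then test 5 mL on freshly charged resin without imidazole. If it binds, load the rest onto a 5 mL column, wash with 10 to 20 mM imidazole and elute with 250 mM.

If it still flows through, the tag is probably clipped or buried. Given your deadline, go straight to ion exchange, then size exclusion if needed. Run a gel today to check that you have at least 20 mg to start with.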